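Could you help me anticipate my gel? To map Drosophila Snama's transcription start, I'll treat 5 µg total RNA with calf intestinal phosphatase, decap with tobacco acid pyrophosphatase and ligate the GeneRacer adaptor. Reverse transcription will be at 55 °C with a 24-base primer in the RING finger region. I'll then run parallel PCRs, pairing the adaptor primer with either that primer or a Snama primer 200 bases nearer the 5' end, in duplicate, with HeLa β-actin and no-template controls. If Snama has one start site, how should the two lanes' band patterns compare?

Let's draw the genuine product first. One start site puts the adaptor at one position, so we get a band in each lane, with the inner primer's product about 200 bases shorter. Broken RNA should contribute little, because the phosphatase leaves it unable to ligate.

Now let's ask what else is in the tube. The adaptor is on capped transcripts generally, so all our specificity comes from the Snama primers. Working at 55 °C helps, but reverse transcriptase can still extend a primer whose 3' portion pairs with an unrelated RNA, and those RNAs vastly outnumber Snama.

Ordinarily, PCR would reject such products. Here, though, each misprimed cDNA physically begins with our RING primer. If it reaches an adaptor, it has perfect sites for both primers in the RING reaction, and a higher annealing temperature cannot remove it. Even rare mispriming on an abundant message could rival Snama, particularly if the product is short. Those cDNAs lack the inner Snama sequence, so the second reaction excludes them. Duplicates may reproduce the artefacts, and neither the actin nor the no-template control tests for them.

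So we should expect one dominant band in the inner-primer lane, and its partner 200 bases larger in the RING lane, probably accompanied by extra bands or a smear. We cannot predict their sizes or strength. Unpartnered bands are not evidence of additional starts by themselves, although a true start downstream of the inner primer would also lack a partner. We should sequence the adaptor junction from the inner product, and sequence any extra band before calling it Snama.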